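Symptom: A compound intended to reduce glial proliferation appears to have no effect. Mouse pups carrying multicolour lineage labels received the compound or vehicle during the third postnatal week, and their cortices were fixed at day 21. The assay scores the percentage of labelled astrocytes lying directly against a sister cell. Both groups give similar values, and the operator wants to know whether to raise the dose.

Likely cause: This readout does not track recent division. Sister astrocytes disperse less with age, and many apparently remain together, so roughly 20% normally stay paired even at three weeks, when little proliferation remains to inhibit.

Remedy: Change the assay before changing the dose. Treat during the first week, while astrocytes are still dividing, and compare the EdU-positive or Ki67-positive percentage of labelled astrocytes per animal. The pairing baseline is tentative and may shift with treatment, so check separation too, measuring distances between EdU-positive sisters after 24 and 48 hours.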